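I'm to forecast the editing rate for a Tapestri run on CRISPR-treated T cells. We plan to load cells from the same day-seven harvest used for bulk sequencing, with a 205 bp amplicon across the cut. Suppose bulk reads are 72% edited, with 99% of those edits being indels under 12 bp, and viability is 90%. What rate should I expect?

Edited cells might be outgrown between measurements, but both assays use one harvest, so that can't matter.

I am, though, reading a proportion after copying a mixture, and any member that is recovered badly will look scarcer than it is. Gene copy counts come out one short in this way when a variant under a primer stops one copy amplifying. In short droplet amplicons, the vulnerable members are deletions over about 40 bp, which can be undercounted even with both primer sites intact. If they were common, I'd forecast only the bulk small-indel frequency.

Here they make up at most 1% of edits. Losing every one would leave 0.72 × 0.99, or about 71%. I'll forecast roughly the bulk rate and size the run as usual.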